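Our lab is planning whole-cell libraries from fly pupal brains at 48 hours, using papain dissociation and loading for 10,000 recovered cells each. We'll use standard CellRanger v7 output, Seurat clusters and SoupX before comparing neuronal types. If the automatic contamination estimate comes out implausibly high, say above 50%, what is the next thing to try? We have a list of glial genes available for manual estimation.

**Accepted answer**

Automatic and manual estimation share an assumption, which is that everything handed to them is a real specimen. An empty container holds nothing but background. Count enough of them as specimens and the background fraction can look enormous, whichever indicator you measure it with.

In your case, empty droplets would carry glial transcripts in the same proportion as the soup. If they sit among the called cells, they will look like hopelessly contaminated neurons, and your gene list could return much the same answer. Accepting it would remove real neuronal expression.

That is the probable explanation for a known problem: CellRanger v7 sometimes calls far too many cells, and the extra low-UMI barcodes can make SoupX's figure several times too large. Go back to the calls first.

Plot log UMIs per called barcode for each library. If you have well over 10,000 calls and a distinct low mode, rerun with `--force-cells=12000`. Don't substitute `--expect-cells`, which sets no cap. You should still see a remnant of the low mode, and if it has gone, try 14,000. Put a threshold in the valley between the modes, separately for each library, and discard what lies beneath unless it has its own distinctive markers. Then recluster and repeat `autoEstCont` with the full raw matrix. Whole cells commonly give 0–10%, and your figure should barely move when you change the cap a little.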